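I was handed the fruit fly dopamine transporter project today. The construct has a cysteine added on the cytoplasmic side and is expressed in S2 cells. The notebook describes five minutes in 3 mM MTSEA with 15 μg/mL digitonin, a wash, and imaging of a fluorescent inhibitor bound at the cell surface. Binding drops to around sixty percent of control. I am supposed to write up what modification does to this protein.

A quick write-up would assign that sixty percent to modified protein, when it might all belong to protein that never reacted. I cannot count on MTSEA getting inside just because it is concentrated and nominally permeant. Nothing in the notebook shows that this much digitonin opens S2 cells adequately, and I have no grounds for borrowing a mammalian dose.

So I need a grid. I will try 0, 15, 25, 40, and 60 μg/mL digitonin against 1 μM to 5 mM MTSEA, keeping the five minutes and the wash. Each detergent dose gets its own reagent-free control, or I could mistake detergent damage for inhibition. I will count only surface fluorescence that an unlabeled competitor blocks.

I want the lowest dose where inhibition has stopped growing and the controls still bind well. If binding fails before that point, I could use membranes with the cytoplasmic face exposed. I also need to run the parent construct under the final conditions. I will describe a partial effect only if neither extra detergent nor extra reagent deepens it.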